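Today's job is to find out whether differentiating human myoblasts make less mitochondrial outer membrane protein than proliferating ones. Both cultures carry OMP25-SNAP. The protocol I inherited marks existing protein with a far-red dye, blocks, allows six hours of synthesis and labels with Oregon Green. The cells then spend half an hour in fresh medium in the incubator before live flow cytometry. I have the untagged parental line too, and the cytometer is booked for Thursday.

What happens to the green protein during that last half hour? Mitophagy will still be running, and lysosomes can digest the reporter or quench its dye. If differentiating cells clear mitochondria faster, I'll mistake that for making less. Matching the timing won't help, because each culture would lose a different fraction.

The evidence for this comes from activated mouse CD8+ T cells, so I need a time course in myoblasts first. I'll label cells already in suspension, wash three times cold and read one portion immediately from ice. It must clearly exceed parental and freshly blocked cells, or I'll wash more or use less dye. The remainder goes straight to 37°C with 20 nM bafilomycin A or vehicle, for readings at 30, 60 and 120 minutes.

For each culture, S(t) is the green median minus the time-matched parental median, and retention is S(t)/S(0). If the signal holds steady in both, the inherited washout can stay. If it falls and bafilomycin lessens the fall, the rest is measuring clearance, and I'll compare synthesis using S(0).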